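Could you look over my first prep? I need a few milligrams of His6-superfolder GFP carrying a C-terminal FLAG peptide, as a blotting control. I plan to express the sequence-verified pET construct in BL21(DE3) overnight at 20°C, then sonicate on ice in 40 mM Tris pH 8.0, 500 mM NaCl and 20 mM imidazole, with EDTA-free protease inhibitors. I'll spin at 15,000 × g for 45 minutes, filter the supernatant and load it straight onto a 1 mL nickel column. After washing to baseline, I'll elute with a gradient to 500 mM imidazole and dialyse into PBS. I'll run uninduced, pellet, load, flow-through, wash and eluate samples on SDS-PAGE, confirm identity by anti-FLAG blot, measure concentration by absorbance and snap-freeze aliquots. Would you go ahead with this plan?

Solubility and yield are the first things I would weigh, and both look favourable. Superfolder GFP folds robustly, the tags are small, and overnight expression at 20°C allows ample time for chromophore maturation. A 1 mL nickel column typically holds tens of milligrams, as a rough figure, so even if a good culture overloads it, you should recover more than you need. The green colour will also let you follow the protein throughout.

Your buffer suits the column. Tris can weaken nickel binding at high concentrations, but 40 mM is normally tolerated, and the inhibitors contain no EDTA to strip the metal. The salt and 20 mM imidazole should limit nonspecific binding while retaining the His6 protein. Residual debris or DNA could slow loading, but sonication shears DNA, and a 45-minute spin followed by filtration should clarify the lysate adequately without a nuclease.

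Loss of the FLAG peptide would matter more, because a clipped protein could still be green and bind nickel. However, cold handling and protease inhibitors reduce that risk, BL21(DE3) lacks the Lon and OmpT proteases, and your anti-FLAG blot directly tests whether the product carries the epitope. The common M2 antibody recognises FLAG at the C-terminus. You should expect a band at roughly 29 kDa, with small shifts in mobility being unremarkable for an acidic tag. A few host proteins may co-elute, but they should not compromise a blotting control.

Imidazole can interfere with absorbance at 280 nm, but you are dialysing it away before measuring concentration. Phosphate buffer can shift in pH during freezing, although this protein is very stable, snap-freezing limits the exposure, and a denaturing blot does not require it to remain folded.

Yes, I would go ahead as planned. None of these risks justifies a change, and the fractions you are keeping would locate any unexpected loss. I am quite confident that this will give you a few milligrams of usable control protein.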